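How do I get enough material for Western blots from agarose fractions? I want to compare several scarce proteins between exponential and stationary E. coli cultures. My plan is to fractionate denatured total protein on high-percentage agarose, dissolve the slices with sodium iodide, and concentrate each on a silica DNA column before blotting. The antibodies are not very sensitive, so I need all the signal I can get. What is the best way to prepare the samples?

Dissolve the slices with 1% DTT or β-mercaptoethanol in the buffer, at final concentrations of 5 M NaI and 1 M NaCl. This gives substantially more protein to blot, although small targets still come back incompletely. If you omit it, recovery is poor even though the flow-through looks clean, probably from a failure to elute, and a faint band could be mistaken for low expression. Don't rely on adding it afterwards unless you have compared both ways. Rinse with absolute ethanol, elute with 0.1% SDS in Tris, and treat both cultures identically.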